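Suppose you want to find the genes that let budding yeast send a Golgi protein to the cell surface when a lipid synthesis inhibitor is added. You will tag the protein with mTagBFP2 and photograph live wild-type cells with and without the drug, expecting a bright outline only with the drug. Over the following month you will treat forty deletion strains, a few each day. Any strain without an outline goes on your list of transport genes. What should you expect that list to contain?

Expect that it could contain genes with no role in transport at all. In live budding yeast, many mTagBFP2 fusions to internal organelle proteins can show a ring at the plasma membrane, and the same construct can have it in one experiment and lack it in the next. Now think about your schedule. If the ring turns up in your first treated sample, you believe the drug moved the protein. If it is missing next Tuesday, all of Tuesday's mutants become hits. You could spend a month dissecting a response that doesn't exist.

The tag is probably responsible, since green and red organelle fusions don't behave this way, although blue background from the wall, medium or mounting is also possible. We know the behavior from mid-log cells in synthetic glucose at 30 °C, so in drugged cells you begin by checking.

Here is how. First, in a session when you can see the ring, image the untagged parent in blue, with the same drug, medium, mounting and settings. A ring there points to background. A clean parent suggests that the ring depends on your construct, which still doesn't make it biology.

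Second, and this is what your whole screen rests on, rebuild the fusion with GFP. Keep the promoter, linker, tagged end and copy number the same.

Third, image the blue and green versions side by side, with and without drug, on several separate days. Write down the fraction of cells with rings for each day. One clean day cannot clear a construct whose ring comes and goes.

Then decide. If the parent has the same ring, call it background. If only the blue fusion has it, report a probable tag artifact and hold off on the mutants. If the drug raises the surface signal of the GFP fusion above its untreated control day after day, you have a response to dissect, and you run the forty deletions with the GFP strain.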